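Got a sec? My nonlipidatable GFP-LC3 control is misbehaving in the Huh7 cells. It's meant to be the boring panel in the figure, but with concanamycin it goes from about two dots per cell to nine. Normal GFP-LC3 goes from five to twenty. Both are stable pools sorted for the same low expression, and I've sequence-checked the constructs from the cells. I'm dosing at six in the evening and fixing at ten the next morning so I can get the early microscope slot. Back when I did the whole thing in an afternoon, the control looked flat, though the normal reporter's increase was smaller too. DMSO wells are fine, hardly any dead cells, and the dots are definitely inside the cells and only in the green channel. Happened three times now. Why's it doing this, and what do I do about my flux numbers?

It's most likely the 16 hours of concanamycin. A long block lets p62 bodies build up, and these recruit LC3 by protein binding, with no lipidation needed. That fits your flat afternoon control, whose smaller wild-type increase was probably the more honest one.

I'd go back to two to four hours at your usual dose. To keep the early slot, fix in the afternoon and leave the cells in PBS at 4°C in the dark overnight.

- Run both lines at 0, 2, 4 and 16 hours with matched DMSO, and choose the longest time at which the mutant stays flat and wild type is still rising.
- Co-stain p62 and LAMP1 on separate wells. Mutant dots that are p62-positive and outside LAMP1 rings support aggregates. Dots inside the rings suggest reporter has reached lysosomes and stayed fluorescent because they're neutralised. A shorter block helps either way.
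- If the mutant still rises at short times, use an endogenous LC3-II blot with and without concanamycin as your main readout.

Don't report the overnight counts as flux, or rescue them by subtracting the mutant's seven extra dots from wild type's fifteen, since the two proteins needn't enter aggregates equally. Your afternoon data should be usable if they had matched controls. Otherwise, get three independent short runs and show the mutant alongside.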